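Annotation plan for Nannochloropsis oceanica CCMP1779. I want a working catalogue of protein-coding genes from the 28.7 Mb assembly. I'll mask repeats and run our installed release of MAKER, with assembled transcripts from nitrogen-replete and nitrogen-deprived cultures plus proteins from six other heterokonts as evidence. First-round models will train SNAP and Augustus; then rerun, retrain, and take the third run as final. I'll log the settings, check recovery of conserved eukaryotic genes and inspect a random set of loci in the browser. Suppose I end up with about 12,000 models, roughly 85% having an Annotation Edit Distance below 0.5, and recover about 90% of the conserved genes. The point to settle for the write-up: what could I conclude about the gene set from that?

Let's imagine the catalogue turns out to be poor despite these numbers, and work out how that could happen. We have 28.7 Mb and 12,000 models, or one gene per 2.4 kb, which is reasonable for a compact algal genome. At that density, overlapping transcripts could fuse neighbouring genes, and Annotation Edit Distance would look good because it measures agreement with the same evidence that built the models. Conserved genes could still be detected inside fusions. But to undermine the catalogue this would have to be widespread, and our random browser sample should then show models spanning two separate protein matches. Occasional fusions and splits are much likelier.

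Next, what could we miss entirely? Lineage-specific genes silent in both nitrogen conditions would have neither transcript nor protein support, and conserved-gene recovery says little about them. Some will be absent. Still, two conditions should capture much of the expressed genome, and at this density there is limited room for thousands of additional ordinary genes. That limits claims about any particular absence without spoiling a working set.

Could our installed MAKER release or reference proteins be holding us back? Newer resources might improve some exon boundaries and add genes. However, our main evidence is this organism's own transcripts, and we train the predictors on its own genome. A seriously inadequate setup should show up as poor evidence agreement or poor conserved-gene recovery, and we have neither. Recording the versions deals with this adequately.

So we can conclude that we have a credible, largely complete working catalogue of about 12,000 predicted protein-coding genes, with roughly 85% agreeing reasonably with the supplied evidence at AED below 0.5 and about 90% of the conserved set recovered. We should describe AED as evidence support, since it does not mean 85% of structures are exactly right, and check individual loci when a biological claim depends on them.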